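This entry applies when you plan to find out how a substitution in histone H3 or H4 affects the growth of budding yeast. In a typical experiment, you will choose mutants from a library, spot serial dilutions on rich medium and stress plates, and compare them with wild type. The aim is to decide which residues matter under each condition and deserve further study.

Each spot records the growth of an allele in a particular host, carried in a particular way. Some integrated library mutants lose sensitivities, occasionally strong ones, when their alleles move to plasmids in a new host. Others grow worse, even without stress, and several keep their strong sensitivities. It is not known which form is closer to the truth when they disagree, so our default is a fresh chromosomal copy.

1. Begin with a verified haploid in which a marker replaces HHT2-HHF2. A common parent gives mutant and control the same background.
2. Integrate mutant and wild-type cassettes there in parallel strains, using another marker. This matches the construction and avoids variation in plasmid copy number.
3. Confirm loss of the old marker and gain of the new one, and perform flanking PCR. These checks establish that the cassette is in the right place.
4. Cross in the HHT1-HHF1 deletion, so that the cassette supplies all the H3 and H4.
5. Test several independent, sequence-confirmed integrants against the matched wild type. An accident in one isolate is unlikely to recur in all of them.
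6. Check that the phenotype segregates with the allele. Together with step 5, this is what justifies attributing it to the substitution.

To work from a library stock instead, use the following route.

1. Mate it to a known haploid of the same background that lacks the same H3-H4 locus, so that an extra wild-type locus does not segregate.
2. Dissect roughly 10 to 20 tetrads beside a control cross. Some stocks are said to yield many dead spores, and the control shows what viability to expect.
3. Spot mutant and wild-type segregants. Use them if viability is normal and the phenotype follows the marked allele. Integrate afresh if most spores die irrespective of genotype or the phenotype fails to follow.

When a plasmid retest is the only evidence against a phenotype, keep the allele on your list and build the integrants.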